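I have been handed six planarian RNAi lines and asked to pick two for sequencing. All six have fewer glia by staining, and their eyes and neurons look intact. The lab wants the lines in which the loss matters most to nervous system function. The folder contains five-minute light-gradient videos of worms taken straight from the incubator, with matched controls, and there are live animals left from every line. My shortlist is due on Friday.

My first instinct is to rank the lines from the existing videos. But those worms were rested, and rested worms can find the dark almost normally despite glial loss. I could discard the very lines that fail after sustained activity.

I need new recordings. I will film a five-minute baseline from the gradient's center, then shake every line and its controls at 50 to 100 rpm for 20 minutes, with an LED lamp 25 to 30 centimeters overhead. Tapping the dish cannot be assumed to do the same job. Spare controls will tell me beforehand whether the settings are tolerable and the water stays cool. I will retest immediately, without dark acclimation, scoring positions each minute and keeping worms that never arrive.

With darker positions scored higher, my ranking will use (knockdown after − knockdown before) − (control after − control before), allowing for batches and repeated measurements. Clearly negative lines make the shortlist.

The evidence for this challenge is limited, so I will repeat it on my finalists. Even then, the genes might be acting outside glia.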